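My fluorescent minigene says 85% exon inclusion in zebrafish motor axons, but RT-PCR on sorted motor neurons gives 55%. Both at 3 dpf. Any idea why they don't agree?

My best bet is that the fluorescence ratio isn't reporting RNA proportions. The two proteins differ in brightness, maturation and stability, and at 3 dpf axons still hold protein made earlier. The minigene may also splice differently because it's overexpressed or lacks distant intronic elements.

To separate these, run RT-PCR on the same sorted cells with reporter-specific and endogenous-specific primers. If reporter RNA is near 55%, calibrate the fluorescence with constructs locked into each isoform, and compare somata with axons. Sorting mostly recovers cell bodies, and axons need not share their color ratio, though that's uncertain for a skippable exon in fish. If they differ, swap the fluorophores to see whether the shift follows exon or color. If reporter RNA is near 85%, try lower expression or longer native introns.

PCR also favors the shorter, skipped product, so reduce cycles or use junction-specific digital PCR. Check sort purity too, as contaminating cells can dilute inclusion. Until then, quote the endogenous measurement and use the reporter for relative changes.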